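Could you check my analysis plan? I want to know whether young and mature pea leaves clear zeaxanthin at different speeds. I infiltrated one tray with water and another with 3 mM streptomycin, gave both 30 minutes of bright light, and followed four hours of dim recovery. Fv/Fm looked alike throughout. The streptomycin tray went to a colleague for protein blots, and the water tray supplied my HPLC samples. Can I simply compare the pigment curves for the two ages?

These curves arise because bright light drives violaxanthin (V) through antheraxanthin (A) to zeaxanthin (Z), and zeaxanthin epoxidase reverses the conversion in dim light.

Their interpretation needs extra care when the extracted leaves contain streptomycin. The drug can slow epoxidation, apparently indirectly, even when Fv/Fm matches the controls. All your pigments came from the water tray, however, so that concern does not apply. Go ahead with the ordinary comparison.

1. Calculate the de-epoxidation state of each sample as DEPS = 100 × (Z + 0.5A)/(V + A + Z).
2. Plot DEPS against recovery time for each age, using separate plants as replicates.
3. Check the values at the end of bright light. If they differ, compare the fraction of the light-induced rise that remains at each time.
4. Report the difference in decline with its confidence interval.

A slower decline in one age group means slower net epoxidation in those leaves. You need no drug correction or additional inhibitor controls to draw that conclusion.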